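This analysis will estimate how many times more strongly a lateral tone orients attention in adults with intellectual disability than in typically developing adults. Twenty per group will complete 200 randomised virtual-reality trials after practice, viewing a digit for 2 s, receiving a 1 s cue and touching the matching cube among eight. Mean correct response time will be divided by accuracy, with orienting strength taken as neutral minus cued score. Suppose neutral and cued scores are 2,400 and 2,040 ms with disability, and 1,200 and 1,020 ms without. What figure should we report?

Taking the planned subtraction, I get 360 ms with disability and 180 ms without, a ratio of two. But the neutral scores also differ by exactly two, so I need to ask whether general slowing could produce this. If every processing stage takes twice as long, the same attentional benefit saves twice as many milliseconds. Here the cue cuts the score by 15% in both groups, since 360/2,400 equals 180/1,200, so scaling is large enough to explain the entire difference. Dividing by accuracy does not remove it, and lower accuracy would itself magnify the differences.

Could the extra time instead be a fixed movement delay, leaving a truly larger attentional benefit? That is possible, but these means cannot show it, and slowing in intellectual disability is unlikely to be confined to movement.

I would report a proportional cueing ratio of 1.0, with a 15% benefit in each group and no evidence of stronger orienting. I would give 360 and 180 ms as descriptive values, without calling them a twofold attentional difference. For the confidence interval, I would use each participant's log ratio of neutral to cued scores, and I would also examine time and accuracy separately.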